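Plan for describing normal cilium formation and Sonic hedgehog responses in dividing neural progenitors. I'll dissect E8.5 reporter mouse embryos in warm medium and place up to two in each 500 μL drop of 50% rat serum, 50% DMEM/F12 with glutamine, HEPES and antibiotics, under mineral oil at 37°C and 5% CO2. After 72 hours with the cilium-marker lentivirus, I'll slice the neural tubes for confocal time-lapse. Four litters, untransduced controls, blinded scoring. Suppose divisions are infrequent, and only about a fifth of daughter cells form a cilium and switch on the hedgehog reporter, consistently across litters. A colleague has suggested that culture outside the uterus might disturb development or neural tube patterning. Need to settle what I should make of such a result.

A cultured embryo has no placenta and depends on oxygen and nutrients diffusing in through the yolk sac. At E8.5 it is small enough for a static drop to support it for roughly a day. Over 72 hours it should reach about E11.5 and grow many times larger. Even approaching that stage normally takes roller culture, fresh medium and progressively increased oxygen.

My colleague's concern therefore applies here. Two embryos in 500 μL of still medium under oil will become hypoxic and exhaust the medium well before slicing. I should expect stunting, failing circulation and cell death in the neural tube. Healthy progenitors at these stages divide roughly every 8–16 hours and nearly all regrow a cilium, so infrequent divisions and so few ciliated daughters point to failing tissue. Hedgehog signalling needs the cilium, so the reporter would fall with it.

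I cannot report one fifth as the normal frequency. Agreement across four litters only shows that the conditions act reproducibly. Untransduced controls share the same culture, and blinding cannot correct for it.

I'll cut transduction to about 18–24 hours and slice only embryos with a good heartbeat and the expected gain in somites. I'll compare their mitotic index, Arl13b-positive cilia and Nkx2.2, Olig2 and Pax6 domains with freshly dissected, stage-matched embryos. If I need later stages, I'll start with older embryos in oxygenated roller culture.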